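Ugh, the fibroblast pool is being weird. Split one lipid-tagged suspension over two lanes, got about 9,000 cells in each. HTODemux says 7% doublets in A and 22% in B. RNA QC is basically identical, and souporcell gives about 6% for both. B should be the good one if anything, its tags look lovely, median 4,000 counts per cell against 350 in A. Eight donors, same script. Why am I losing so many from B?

Most of B's extra doublets are probably singlets that HTODemux miscalls because the tags were sequenced so deeply. You'd expect about 7% doublets at 9,000 cells on a standard chip. With eight equal donors, seven eighths of those are detectable, or about 6%, and souporcell agrees in both lanes.

Around 100 tag counts per cell is usually enough, and going from hundreds to thousands can make HTODemux less accurate. It fits each tag's background from the cluster with the lowest signal and calls anything above the 99th percentile positive. Lipid tags leave some real background on every cell, often more on large ones. The mechanism isn't settled, but depth may make that background look like signal, and each singlet has seven other cutoffs it could cross.

The other possibility is that B really has more background, from tag exchange while it waited or warmed before loading, or from overamplification of its tag library. To tell these apart, thin B's tag counts to about 9% a few times with scuttle's downsampleMatrix, renormalize and rerun. If doublets fall to near A's level, depth explains it. Also compare the fraction of each cell's counts coming from its top tag. Similar fractions in both lanes mean B is just as clean, while lower ones in B suggest contamination. In the disputed cells, one genotype and a dominant tag with a distant runner-up indicate a singlet, and if the runner-up is usually the same tag, that one cutoff is the problem.

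For the fix, I'd use souporcell's assignments, since you have eight different donors. Match each genotype cluster to its tag using confident singlets, separately for each lane because cluster numbers are arbitrary. Then keep genotype singlets whose top tag agrees, dropping those with two comparably strong tags. That should return roughly 1,300 cells.

If you want calls from tags alone, use CellBouncer's demux_tags or deMULTIplex2, which are less sensitive to depth. GMM-Demux shares the weakness, while hashSolo or hashedDrops with a lowered threshold can pass real doublets as singlets. To keep HTODemux, use the thinned counts or raise positive.quantile to 0.999. Whichever you choose, check against souporcell, watching for missed doublets and extra negatives. Should B prove contaminated, the genotype calls still hold, and next time keep the pool cold in 1% BSA and load both lanes together.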